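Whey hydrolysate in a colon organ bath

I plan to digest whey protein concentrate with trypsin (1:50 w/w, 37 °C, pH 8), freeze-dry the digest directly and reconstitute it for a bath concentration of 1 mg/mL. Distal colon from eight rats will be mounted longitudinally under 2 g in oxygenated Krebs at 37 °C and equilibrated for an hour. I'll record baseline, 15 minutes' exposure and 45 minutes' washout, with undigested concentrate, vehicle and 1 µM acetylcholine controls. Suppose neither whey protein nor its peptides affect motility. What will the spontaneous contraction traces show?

The hydrolysate traces will probably change even though the peptides are inert, because the digest still contains active trypsin. Expect spontaneous contractions to weaken or pause soon after addition, possibly with a relaxation followed by a rise in tone, and to recover as the tissue desensitises and is washed. Undigested concentrate and vehicle should leave the rhythm unchanged, and acetylcholine should produce its usual contraction.

The amount of carried-over enzyme is large enough to matter. Nothing in the preparation removes or inactivates it, and freeze-drying largely preserves its activity. At 1:50, a 1 mg/mL bath contains about 20 µg/mL trypsin, or roughly 0.8 µM, in warm Krebs that suits the enzyme well. Trypsin activates protease-activated receptor 2, which alters rat colonic motility, at concentrations in the nanomolar range and above. Even if autolysis destroyed 90% during digestion, roughly 80 nM would remain. The exact balance of inhibition and contraction will depend on the surviving activity and the preparation.

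None of your controls contains trypsin, so the response would look just like an effect of peptides released by digestion. Remove the enzyme by ultrafiltration at about 10 kDa, or block it with soybean trypsin inhibitor, and confirm the loss of activity with a chromogenic substrate. Include an enzyme-only blank processed identically. With the trypsin gone, the hydrolysate traces should match vehicle.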